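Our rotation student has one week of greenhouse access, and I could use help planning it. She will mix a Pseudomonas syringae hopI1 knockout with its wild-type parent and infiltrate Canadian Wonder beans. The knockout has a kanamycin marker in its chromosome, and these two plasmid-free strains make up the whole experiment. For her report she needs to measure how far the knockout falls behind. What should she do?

Most people would run a standard mixed infection and harvest on day 4, and that is the right choice here. A longer wait is needed when an effector gene is supplied on a plasmid, because rescue in bean leaves appears later than the defect. Your student has no plasmid and no rescue to detect, and early harvests are valid for measuring the defect itself.

Have her combine the strains 1:1 at 5×10^4 cfu/ml in 10 mM MgCl2, plate the inoculum, and infiltrate 200 µl into each of three replicate leaves. She can start an independent repeat with fresh cultures the next day. Four days after each infiltration, she should grind five 10-mm discs per leaf in 1 ml of the same solution and plate dilutions with and without kanamycin.

The resistant count is the knockout, and the total minus that count is the parent. Dividing the harvested knockout-to-parent ratio by the inoculum ratio gives the competitive index, with a value significantly below 1 indicating a defect. She should report the day 4 index with its confidence interval and clear the bench that week.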